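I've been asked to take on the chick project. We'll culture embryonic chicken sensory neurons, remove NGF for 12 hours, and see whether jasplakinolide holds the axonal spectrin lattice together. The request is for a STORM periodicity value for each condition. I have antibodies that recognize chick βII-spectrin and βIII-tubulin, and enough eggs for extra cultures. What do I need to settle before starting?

My concern is that a good periodicity value could come from an axon that is partly bare. In embryonic mouse DRG cultures, 10 µM jasplakinolide keeps the repeat through 12 hours of NGF withdrawal while leaving occasional stretches without spectrin staining. Withdrawal alone lowers periodicity there but spares coverage. It isn't established that chick neurons behave alike, so I'll check mine.

The extra cultures go first. I'll treat healthy sisters with my intended dose or with vehicle for the entire planned exposure, stain with both antibodies, and compare the share of axon length that has spectrin. If the drug lowers it, the requested value will miss part of what the drug does.

For that check and the main experiment, I must pick axons while viewing only tubulin. Otherwise I'll drift toward handsome spectrin and discard the evidence. I'll borrow the sampling window that is workable in mouse: unbundled distal axons narrower than 700 nm, from around 3 mm past the grouped cell bodies to 40 µm before the ending.

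Widefield pictures will do for coverage. I'll make both channels binary, shrink the tubulin mask to its midlines, and register it to spectrin. My number is midline length with spectrin divided by all midline length. Wherever spectrin disappears, I'll verify that tubulin carries on in focus.

Periodicity gets its own calculation. I'll put STORM localizations into 10 nm bins, autocorrelate 1,900 nm pieces, average per axon, and take the height near 190 nm minus the dip near 95 nm. I'll leave empty pieces out and say so, because they would make absence read as disorder, and coverage already accounts for them.

If periodicity holds while coverage drops, I can claim order only where I detect spectrin. I'm planning four groups, drug and vehicle with and without NGF, and handing back two numbers for each.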